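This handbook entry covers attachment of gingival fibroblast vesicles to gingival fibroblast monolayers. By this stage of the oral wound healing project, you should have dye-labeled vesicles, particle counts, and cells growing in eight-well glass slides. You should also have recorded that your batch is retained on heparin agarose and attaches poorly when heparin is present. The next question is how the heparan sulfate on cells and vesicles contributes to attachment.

1. **Set the microscope gain on a digested pilot.** Aim for linear readings across 0.1 to 5 times control. Heparan sulfate (HS) can act as a barrier, and clearing either surface may increase fibroblast vesicle binding about 2- to 2.5-fold. Saturated images cannot be rescued later.
2. **Digest the monolayers.** Begin with heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 milliunits/mL for one hour at 37°C, adjusting until immunostaining verifies removal. Heparin competition cannot replace this step, because heparin's heavier sulfation lets it bind partners that HS may not.
3. **Run three controls.** Mock wells account for handling, and chondroitinase ABC tests another glycosaminoglycan. A known HS-dependent ligand should lose most of its signal, showing that digestion worked even if vesicle binding rises.
4. **Digest vesicles separately.** Use 0.6 and 0.3 milliunits/mL, respectively, overnight at room temperature. Repurify treated and mock vesicles by size exclusion to limit enzyme carryover.
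5. **Check the input.** Verify HS loss by ELISA and unchanged size and brightness, then equalize counts. Extra or brighter particles would mimic stronger binding.
6. **Bind in the cold.** Incubate prechilled cells with about 5 × 10^10 vesicles/mL for one hour at 4°C, then wash, fix, and image. Cooling suppresses uptake, so conclusions apply to attachment.
7. **Analyze paired ratios.** Keep one threshold per experiment and express integrated fluorescence per nucleus. Report exp(mean(ln(treated/mock))) from independent experiments, with a t-test of log ratios against zero. Pairing accounts for daily variation.
8. **Follow the direction you find.** A loss supports anchoring, while a gain supports obstruction. After a gain, screen immobilized matrix proteins, including fibronectin and collagen I, and remove candidates from cells. Collagenase and dispase act too broadly to identify one partner.

Support for the barrier comes from bulk vesicles and a single fibroblast line, and results elsewhere are inconsistent. Repeat this test whenever the vesicle source or recipient changes.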